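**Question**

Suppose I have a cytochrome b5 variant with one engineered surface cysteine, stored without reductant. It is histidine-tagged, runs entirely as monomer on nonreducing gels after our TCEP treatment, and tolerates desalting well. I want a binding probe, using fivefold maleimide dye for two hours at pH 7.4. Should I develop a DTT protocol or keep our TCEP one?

**Best answer**

You are relying on a reagent to pick one group among many, and such reagents can yield convincing side products when the target is blocked and the reaction is pushed. With b5, a disulfide dimer can resist TCEP and need about 10 mM DTT. Overnight labeling then puts dye on lysines, and the probe still responds in binding assays.

That route begins with failed reduction. Your treatment gives monomer on a nonreducing gel, which is exactly the condition for using TCEP, and your labeling is short.

Keep TCEP. Reduce as usual, desalt, and immediately add fivefold dye for two hours at room temperature. Remove free dye and characterize the probe with the normal dye count and peptide map. There is no reason to develop a DTT step for this variant.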